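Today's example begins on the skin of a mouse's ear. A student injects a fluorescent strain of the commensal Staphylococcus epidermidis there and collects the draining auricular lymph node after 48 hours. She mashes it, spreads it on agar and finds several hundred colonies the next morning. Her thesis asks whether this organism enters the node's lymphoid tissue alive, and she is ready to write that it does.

Think about what her forceps picked up. Along with the lymphoid tissue came its wrapping and the stumps of the vessels that feed it. Bacteria stranded in those places could explain her whole plate, and washing is unlikely to dislodge them all.

She needs a second set of nodes, fixed and frozen with their surroundings intact. She cuts them lengthwise into 10 µm slices at several depths, marking B cells with B220, T cells with CD3 and nuclei with DAPI. Mice given unlabeled bacteria show her what background looks like.

Now comes the part that matters most. She photographs every slice in full, out past the capsule, because selected interior fields would hide a crowd at the rim. She counts intact bacteria in four places: outside tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Then she calculates the share in the two zones for each animal.

Her plates establish viability, and her sections establish position. Growth plus bacteria in those zones supports live entry at 48 hours. Growth with bacteria only around the rim demonstrates drainage alone.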